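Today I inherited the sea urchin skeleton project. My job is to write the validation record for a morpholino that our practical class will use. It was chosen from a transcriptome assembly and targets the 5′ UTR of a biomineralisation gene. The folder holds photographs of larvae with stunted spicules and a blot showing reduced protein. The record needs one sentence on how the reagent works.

Writing "blocks translation" straight away could put the wrong mechanism on file, since mis-splicing would also weaken that blot. An assembled transcript shows me no introns, and UTRs can contain them. If the site bridges two exons, a dozen or so consecutive paired bases might keep the intron in. That possibility rests on little evidence, so I must test it. If the site is within an internal exon, that exon could be dropped, as could one carrying the start codon.

I'll place the site on genomic sequence, amplifying the locus if needed. Then I'll do RT-PCR at the class dose from the exons on either side. I'm looking for a product short by an exon or long by an intron, with an intronic primer for any large intron.

I'll believe retention only after DNase treatment, a blank reaction without reverse transcriptase, enrichment over control-injected siblings and sequencing. Decay could hide defective messages, so I'll also normalise the correct product to a reference. My sentence can wait for those results, a paralogue splicing check and a second, non-overlapping oligo.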